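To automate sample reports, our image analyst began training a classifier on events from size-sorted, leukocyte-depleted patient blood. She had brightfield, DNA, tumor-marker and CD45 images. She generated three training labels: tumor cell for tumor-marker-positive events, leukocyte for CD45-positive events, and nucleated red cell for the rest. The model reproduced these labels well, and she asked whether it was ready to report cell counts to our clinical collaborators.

The model is not ready, because agreement with its labels cannot show that the labels are right. Her third category is probably a mixture led by bare nuclei, with considerably fewer erythroblasts. Free nuclei can survive size selection and have no surface antigens for depletion, which can make them the biggest background class.

She needs new training samples with positive evidence for each label. Keep the existing channels and add CD16, glycophorin A, CD41 and fluorescent concanavalin A, a lectin that binds nuclear envelope glycans. Calibrate it against both isolated nuclei and intact cells, since it also binds cell surfaces.

Set tumor-positive events aside, then require exactly one signal. Concanavalin A means bare nucleus, CD45/CD16 means leukocyte, glycophorin A means erythroblast, and continuous CD41 with appropriate morphology means megakaryocyte. Disregard CD41 speckles, which are attached platelets. Retain an unclassified label, which may include marker-negative tumor cells.

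The four labels can capture more than 90% of background. Support for that figure is narrow, so she should measure coverage and inspect the brightfield images before retraining.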